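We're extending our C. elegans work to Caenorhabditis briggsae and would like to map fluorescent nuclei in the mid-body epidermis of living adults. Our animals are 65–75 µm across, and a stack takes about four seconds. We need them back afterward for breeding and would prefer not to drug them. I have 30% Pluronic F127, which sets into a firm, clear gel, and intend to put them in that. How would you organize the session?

Flatten the animals in the gel, using 30 µm spacers to set the gap. In adult C. elegans, set F127 alone allows roughly 100 µm of mid-body travel in five seconds, enough to put a nucleus in different places in successive slices. A 40 µm gap still allows about 25 µm, whereas a 30 µm gap brings the mid-body and tail down to 1–2 µm. The nose continues to swing, and internal structures shift a few microns. Those figures belong to C. elegans, so treat this as a mount to try in your similarly sized C. briggsae.

Why does flattening hold a worm? Friction against the glass is the likely explanation, though it might instead hamper bending or suppress crawling through touch sensing. Your choice rests on how still the nuclei are, whichever explanation is right.

1. Mix 30 µm polystyrene beads into 30% w/v F127 and keep it liquid at 4°C. You need the gel, because C. elegans in buffer at this gap still move their heads and tails over 100 µm. Avoid 15 µm beads, which burst adults.
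2. Transfer the worms to 10 µL of buffer on a slide.
3. Apply suspension around the drop and on a coverslip.
4. Within two minutes, press the coverslip evenly onto one layer of beads. Without pressing, the beads flatten nothing.
5. Let the gel set at room temperature.
6. Film compressed and uncompressed adults briefly, since labs report differing results, even on whether gel alone holds worms. Compare nuclear movement over four seconds with the finest spacing your map must show.
7. Aim for about ten minutes of imaging. C. elegans tolerate that well, while an hour slows their later thrashing by about a fifth.
8. Lift the coverslip and dissolve the gel in buffer to collect your breeders.

Once the films show that neighboring nuclei stay resolvable, collect your maps with the compressed mount.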